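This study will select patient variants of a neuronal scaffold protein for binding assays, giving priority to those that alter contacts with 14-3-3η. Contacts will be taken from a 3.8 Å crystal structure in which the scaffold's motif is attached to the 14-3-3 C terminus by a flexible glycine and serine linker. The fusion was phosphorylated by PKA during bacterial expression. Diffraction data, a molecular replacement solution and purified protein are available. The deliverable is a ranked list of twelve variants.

Ranking will begin only after the bound residue is established. A linker serine with arginines just downstream may be phosphorylated and bind in reverse, in which case a template-based model would assign every contact to the wrong residue. This possibility is sparsely documented, so the consensus site remains the starting hypothesis.

1. We will list every tail serine and threonine, noting arginines two or three positions away in either direction.

2. As the primary analysis, we will trace peptide-free density from each nearby subunit's conserved C-terminal tryptophan, including symmetry copies, and count residues to the phosphate. A site n residues later can lie at most about 3.5 × n Å away, measured between alpha carbons. A short distance alone will exclude nothing, whereas a continuous path with too few residues will indicate the linker.

3. We will refine all feasible sites in both directions under one protocol, judging each groove by omit density, connectivity and geometry.

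4. We will map phosphates by mass spectrometry, which shows modification but cannot show binding.

Only grooves supporting the scaffold's own site will inform the ranking. Otherwise, ranking will await a structure with a linker lacking serine and threonine, or with a synthetic singly phosphorylated peptide.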